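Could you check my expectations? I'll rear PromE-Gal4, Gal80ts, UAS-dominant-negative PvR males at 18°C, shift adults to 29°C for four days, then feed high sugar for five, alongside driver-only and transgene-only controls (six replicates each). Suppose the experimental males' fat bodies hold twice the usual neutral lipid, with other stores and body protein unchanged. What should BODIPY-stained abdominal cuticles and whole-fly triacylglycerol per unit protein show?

Let's start with what each measurement sees. Abdominal cuticle preparations retain the attached fat body, where BODIPY labels neutral lipid droplets. Doubling that lipid should give us larger or more numerous droplets, although twice the volume means only about 26% more diameter.

Could the rest of the fly dilute the difference? Somewhat, but the fat body holds most adult triacylglycerol. If we put its share at roughly 70 to 90%, doubling it raises the total 1.7 to 1.9 times, with the protein denominator unchanged. It would have to be a minor store for the effect to disappear.

We might also worry that PromE-Gal4 is active in male accessory glands. That bears on whether we can attribute the phenotype solely to oenocytes. However, we have already supposed that fat body lipid doubles, and both assays will register it whichever tissue started the change.

So, keeping the flies at 29°C through the sugar feeding to hold Gal80ts inactive, we should see larger or more abundant fat body droplets and more total BODIPY signal than in either control. Whole-fly triacylglycerol per unit protein should agree, rising to a little under twice the control values.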